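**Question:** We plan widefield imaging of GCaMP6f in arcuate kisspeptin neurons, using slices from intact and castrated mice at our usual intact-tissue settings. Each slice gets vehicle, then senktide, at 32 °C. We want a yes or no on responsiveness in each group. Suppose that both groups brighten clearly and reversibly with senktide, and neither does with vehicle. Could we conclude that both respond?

**Best answer:** You are carrying one group's settings over to another in a different physiological state. If that state raises the resting signal, the detector may run out of range and understate the response. Castration can make these neurons several times brighter at rest, so your castrated peaks may well be clipped.

For that to mislead you, though, your conclusion would have to rest on the size or shape of a response, or on its apparent absence. You are asking only whether one exists. Saturation can shorten a rise or hide it, but it cannot produce a rise that follows the drug, reverses on washout and fails to appear with vehicle.

So yes, that result would show that both groups respond. Keep your usual settings, score each slice against its own vehicle period, and report a clear rise as a yes; only an apparent no would need a check for saturation and, if clipped, a repeat with less light.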